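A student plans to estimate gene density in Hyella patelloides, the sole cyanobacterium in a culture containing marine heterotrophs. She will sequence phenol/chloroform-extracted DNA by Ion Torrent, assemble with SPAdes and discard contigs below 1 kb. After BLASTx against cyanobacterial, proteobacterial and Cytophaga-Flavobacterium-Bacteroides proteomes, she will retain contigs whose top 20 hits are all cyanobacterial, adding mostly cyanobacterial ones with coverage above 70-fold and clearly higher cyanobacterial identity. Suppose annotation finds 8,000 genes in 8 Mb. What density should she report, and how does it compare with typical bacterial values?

Dividing 8,000 genes by 8 Mb gives me one gene per kilobase. If that turned out to be wrong despite a tidy assembly, where would I look?

I would start with contig sorting, which could admit heterotroph DNA or discard real Hyella sequence, especially horizontally acquired regions. But requiring twenty cyanobacterial top hits is strict, and the rescued contigs need both high coverage and better cyanobacterial identity. There is also no second cyanobacterium to confuse things. More importantly, density is a ratio, so a misplaced contig moves both genes and length. Even if a tenth of the assembly were foreign and 20% different in density, the estimate would shift by only about 2%. Losing short or unusual contigs likewise matters much more for total genome size than for density.

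The step that sorting cannot check is base calling. Ion Torrent makes insertion and deletion errors in homopolymers, and the resulting frameshifts can split one gene into two predictions, both convincingly cyanobacterial. That would raise the count without adding length. Good coverage removes many of these errors, though some systematic ones persist. If I suppose, as a rough allowance, that 5 to 10% of the predictions were surplus fragments, the density would still be 0.90 to 0.95 genes per kilobase. Splitting would have to be much more extensive to disguise an unusually gene-poor genome, and I see nothing here to suggest that.

I would have her report about 1,000 annotated genes per Mb, or one gene per kb, for the draft assembly. That is typical of bacteria, which mostly fall around 0.8 to 1.1 genes per kb. Hyella has a large genome with an ordinary gene density.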